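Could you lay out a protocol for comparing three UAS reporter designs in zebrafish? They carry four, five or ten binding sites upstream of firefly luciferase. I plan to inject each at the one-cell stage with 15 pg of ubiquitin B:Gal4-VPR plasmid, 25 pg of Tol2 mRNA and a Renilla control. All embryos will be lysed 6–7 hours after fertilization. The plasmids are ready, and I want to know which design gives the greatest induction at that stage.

Your driver suits this experiment. Gal4-VPR under ubiquitin B with Tol2 becomes a problem when fish must keep growing: your dose kills essentially all of them by day five, which is why sustained, body-wide expression calls for QF-VPR. Your embryos will be lysed at 6–7 hours, when Gal4-VPR activates strongly, so later survival has no bearing on the result.

1. Prepare one master mix of driver, Tol2 mRNA and Renilla control. Split it and add an equal molar amount of each firefly reporter.

2. Make a matching background mix for each reporter, replacing the driver with empty vector to keep total DNA constant.

3. Calibrate the drop size and inject at the one-cell stage. Divide each clutch among all six mixes, vary their order between clutches and keep some embryos uninjected as blanks.

4. Incubate at 28.5°C. Before collection, remove unfertilized or needle-damaged embryos, using the same criteria for every group.

5. At 6–7 hours, collect several equal pools of stage-matched embryos per mix. Remove the water and homogenize each pool in the same volume of passive lysis buffer.

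6. Clear the lysates by brief centrifugation, then read firefly followed by Renilla. Confirm that both signals are in the instrument's linear range, diluting if necessary.

7. Subtract the blank from each channel and divide firefly by Renilla. For each design, fold induction is that ratio with the driver divided by the ratio without it.

8. Repeat with at least three independent clutches. Compare log fold induction between designs, treating the clutch as the biological replicate and pairing within it. Report background too, since a leaky reporter can be bright yet poorly induced.

Go ahead with the Gal4-VPR plasmid you have, and choose the reporter with the highest reproducible induction.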